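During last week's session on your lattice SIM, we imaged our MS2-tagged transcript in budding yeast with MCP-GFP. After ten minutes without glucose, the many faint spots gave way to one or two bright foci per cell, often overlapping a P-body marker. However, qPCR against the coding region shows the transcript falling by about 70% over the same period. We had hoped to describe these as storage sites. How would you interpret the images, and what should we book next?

The foci are most likely decay fragments. MCP-bound MS2 arrays resist Xrn1 and accumulate in P-bodies after the coding region is degraded, which fits your 70% drop. Storage of the remainder is possible but unproven.

1. Book two-colour smFISH against the coding region and MS2 array, with your P-body marker, at 0 and 10 minutes. MS2-only foci indicate fragments, while both signals together suggest intact RNA.
2. Include an untagged strain to see whether the native transcript goes there, and run qPCR for the tag region alongside.
3. Before more live SIM, retag with the degradable MBSV6 array and keep MCP-GFP low.

If intact RNA does accumulate, restore glucose with transcription blocked and look for its return to translation before calling these storage sites.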